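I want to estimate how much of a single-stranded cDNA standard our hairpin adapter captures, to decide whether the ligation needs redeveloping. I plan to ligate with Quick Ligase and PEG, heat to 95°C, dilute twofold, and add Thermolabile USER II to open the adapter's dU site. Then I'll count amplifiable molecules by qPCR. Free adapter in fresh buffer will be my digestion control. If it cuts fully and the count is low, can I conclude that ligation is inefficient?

The usual move is to take the control as proof of opening and blame missing molecules on ligation, but that confuses two separate steps. In my heated, diluted mixture, USER II will open only about a tenth of the ligated product, even with a perfect control. Excellent ligation could look poor by qPCR.

I can't name the cause, but I can use a procedure that works. I'll combine 10 µL ligation with 40 µL water, purify on an RNA Clean & Concentrator, and collect 10 µL. Then I'll incubate 5 µL with 3 µL water, 1 µL 10× CutSmart and 1 µL USER II (1 U/µL) at 37°C for 15 minutes.

That package opens about 85%. Recovery is about 90% for picomoles of a roughly 100-nt product, so even then only about three-quarters of ligated molecules arrive open. At my input, I need to measure recovery.

I'll also measure opening on a ligated defined oligo, as 1 − treated/untreated intact band on a denaturing gel with matched controls. I'll judge the ligation only after accounting for both opening and recovery.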